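A single particle of a lentiviral gene delivery vector is a little over 100 nanometres wide. Purify the vector into plain buffer, though, and light scattering reports objects several times wider. The particles have clumped, probably through surface sugars, and each clump registers as one object. Any method that cannot see inside a group can mistake many small things for a few large ones.

Now consider a job from neuroscience.

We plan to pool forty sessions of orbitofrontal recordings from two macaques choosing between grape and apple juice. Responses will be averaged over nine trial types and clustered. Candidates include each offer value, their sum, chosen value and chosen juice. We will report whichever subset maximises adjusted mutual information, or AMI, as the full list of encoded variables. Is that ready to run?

Here the clump is a response cluster, and the particles are the variables within it. Nothing physically sticks, but correlated value signals have nearby centres, and changing preferences across sessions probably blur the gaps. Our "full list" is liable to be short, with one label credited for several signals.

The vector can be dispersed with serum. We have no additive that removes correlations from a finished experiment, so we need another way to count.

Change the last step before running it. Treat the AMI peak as conservative: limited evidence suggests about two variables where regression supports four. Let AMI tell you which subset fits best at each size. Then settle the size separately by regression, admitting another variable as long as it explains at least a further 5% of responses.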